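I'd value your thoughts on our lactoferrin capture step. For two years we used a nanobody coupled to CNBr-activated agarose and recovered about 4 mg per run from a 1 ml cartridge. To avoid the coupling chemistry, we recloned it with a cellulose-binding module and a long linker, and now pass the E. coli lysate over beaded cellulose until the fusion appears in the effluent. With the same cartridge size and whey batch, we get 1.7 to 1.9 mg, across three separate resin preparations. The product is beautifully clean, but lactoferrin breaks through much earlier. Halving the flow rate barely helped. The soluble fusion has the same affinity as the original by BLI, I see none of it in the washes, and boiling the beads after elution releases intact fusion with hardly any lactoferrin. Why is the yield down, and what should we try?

My best bet is that the cellulose holds too little fusion, even at saturation. Capacity is ligand density multiplied by targets bound per ligand, and the module and long linker probably take up extra surface, so better orientation may not make up for having fewer nanobodies. This depends on the support, so it needs checking. The alternative is crowding, with fusion packing surfaces and narrow pores where 80 kDa lactoferrin can't reach it. Your controls argue against lost affinity, leaching, slow binding and incomplete elution.

To distinguish these, boil a measured volume of beads and run the extract against known amounts of fusion. Your 1.8 mg is about 23 nmol of lactoferrin, which needs only about 0.7 mg of a 30 kDa fusion. About 1 mg per ml means you're short of ligand, while several mg means most is inaccessible. Compare with the old resin in nmol/ml, since milligrams flatter the heavier fusion.

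If fusion is scarce, more lysate won't help. Try a shorter linker, a cellulose with more accessible surface, or a module better suited to regenerated cellulose.

If it's plentiful, load 100 µl portions of cellulose with 10, 25, 50 and 100% of the saturating lysate dose, and measure capacity with excess lactoferrin. Load in batch with mixing, because underloading a packed column just saturates the inlet.

- If capacity peaks at partial loading, crowding is responsible, so use that dose.
- If capacity plateaus while bound fusion keeps rising, the pores are too tight, so try a wider-pore cellulose.

The surest routes back to 4 mg are to use 2 to 2.5 ml of this resin, given its purity, or to return to CNBr agarose if the cartridge must stay at 1 ml.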